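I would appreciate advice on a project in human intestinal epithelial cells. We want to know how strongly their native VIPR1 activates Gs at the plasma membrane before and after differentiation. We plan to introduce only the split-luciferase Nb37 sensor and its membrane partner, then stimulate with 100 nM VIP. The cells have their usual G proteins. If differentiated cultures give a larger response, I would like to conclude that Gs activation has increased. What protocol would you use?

Run both culture states with and without the Gq/11 inhibitor YM-254890 before attributing any difference to Gs. VIPR1 can couple to Gq/11, and when it is overexpressed in HEK293 cells at high agonist concentrations, this sensor reports a Gq/11-dependent signal as well. That shouldn't be assumed at native receptor levels in intestinal cells. It is a risk worth checking, though, because a change in such a signal during differentiation could pass for a change in Gs.

First, divide each culture state between 1 µM YM-254890 and 0.1% DMSO. Incubate for 30 minutes at 37 °C, and maintain the treatments in the reading buffer. Provide VIP wells and vehicle wells within every group.

Second, confirm that the inhibitor suppresses a known Gq/11 response in your cells. Without this control, matching curves could simply mean that the drug failed.

Third, measure luminescence at 30-second intervals, for 5 minutes before VIP and 30 minutes afterwards. Express each well relative to its baseline, then subtract the corresponding vehicle trace.

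Fourth, lay the DMSO and inhibitor curves over each other, separately for undifferentiated and differentiated cultures. Inspect their full length, as a late reading could miss a short early component. If you add another sensor or compartment, give it its own comparison.

Fifth, be careful with any gap between the curves. It gives a rough measure of the Gq/11 contribution, but the two contributions may not simply add, and the drug also removes any real action of Gq/11 on Gs. If that gap becomes central to your conclusion, repeat in Gαs/olf knockout cells. A signal that remains does not need Gs, whereas its loss points to crosstalk.

If the curves match in both states, drop the inhibitor and compare the untreated responses. If they differ in either, present both sets and judge the effect of differentiation from the inhibitor curves.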